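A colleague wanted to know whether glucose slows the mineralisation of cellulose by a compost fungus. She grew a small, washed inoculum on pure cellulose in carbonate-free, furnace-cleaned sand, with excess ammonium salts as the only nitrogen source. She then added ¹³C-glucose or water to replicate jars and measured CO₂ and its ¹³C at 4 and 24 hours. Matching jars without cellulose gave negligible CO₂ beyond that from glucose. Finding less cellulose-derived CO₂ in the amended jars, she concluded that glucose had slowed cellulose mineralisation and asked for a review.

Separate the CO₂ by source before comparing treatments, as she did. Total CO₂ includes respired glucose and could rise even while cellulose mineralisation falls. Her approach suits this system.

The same conclusion would need more care if it concerned the decomposition of soil organic matter. That material contains nitrogen, and microbes can keep breaking it down for that nutrient while respiring added sugar. Native CO₂ may then decline as gross nitrogen mineralisation climbs, which is why such experiments need parallel ¹⁵N pool dilution. Pure cellulose contains no nitrogen, and this fungus gets its supply from the medium. There is no organic nitrogen to mine from the substrate, so pool dilution would reveal nothing about cellulose breakdown.

She can finish with the standard steps.

1. Confirm that the jars had equal cellulose, inoculum, moisture and temperature, so that glucose is the only treatment difference.
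2. Convert each gas reading to cumulative CO₂-C, correcting the amount and isotope value for the starting air and any gas withdrawn.
3. Express the isotope values as atom% ¹³C, written A. Use the glucose stock for A_glucose and the CO₂ from cellulose jars given water for A_control.
4. For every amended jar, calculate cellulose CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). The cellulose-free jars support ignoring carbon carried in with the inoculum.
5. Subtract the mean of the water controls at each sampling time, and calculate a confidence interval using jars as replicates.
6. Present the 4-hour and 24-hour results separately, because repeated readings of one jar are not independent.

Provided the decrease is clear against the variation among jars, her conclusion stands. Glucose slowed the conversion of cellulose carbon to CO₂ during this one-day incubation, and she can write that up without another assay.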